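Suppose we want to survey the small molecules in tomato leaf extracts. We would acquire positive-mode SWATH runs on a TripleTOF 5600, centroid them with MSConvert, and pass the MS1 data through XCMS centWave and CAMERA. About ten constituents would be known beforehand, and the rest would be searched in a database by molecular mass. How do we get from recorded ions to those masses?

One ion cannot reveal its own adduct type. Two can: protonated and sodiated forms differ by 21.982, and recognising that pair gives M = m/z of the lighter ion − 1.007. Both must therefore survive peak picking and land in one group.

Survival depends on centWave's prefilter, which by default demands three scans above intensity 100. In TripleTOF data from standards and urine, most protonated ions pass, yet annotation suffers. Standards lose about 70% of adducts and fragments, possibly because these are weak, leaving half or more of compounds without masses. Counting [M+H]+ hits hides this.

So first set `prefilter = c(0, 0)`. Next, since peak-shape grouping can split surviving pairs, lower the `groupCorr` correlation cutoff, whose best value is unsettled. Keep unpaired ions as tentative [M+H]+.

Leaf extracts lie outside the established cases, so reprocess one file with `c(3, 100)`. For the ten known constituents, including weak and early ones, count correct masses and companion ions retained from the raw spectra. Leave the prefilter off unless the default preserves both.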